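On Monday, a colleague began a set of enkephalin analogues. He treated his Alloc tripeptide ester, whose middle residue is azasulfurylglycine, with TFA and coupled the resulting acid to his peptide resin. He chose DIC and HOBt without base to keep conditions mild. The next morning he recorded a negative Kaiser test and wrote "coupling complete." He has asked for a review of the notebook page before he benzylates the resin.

Negative Kaiser tests arise whenever the amines are acylated, including when this fragment breaks and leaves only its N-terminal residue behind. That can be the major outcome even without base, so he should examine cleaved material by LC-MS.

I recommend repeating the coupling on new peptide resin with the sulfonyl-bound hydrazide nitrogen temporarily blocked. He should install Fmoc there with Fmoc-OSu and sodium carbonate before the TFA step, then couple and cap. Piperidine will subsequently expose that nitrogen for benzylation, while Alloc keeps the N-terminus covered.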